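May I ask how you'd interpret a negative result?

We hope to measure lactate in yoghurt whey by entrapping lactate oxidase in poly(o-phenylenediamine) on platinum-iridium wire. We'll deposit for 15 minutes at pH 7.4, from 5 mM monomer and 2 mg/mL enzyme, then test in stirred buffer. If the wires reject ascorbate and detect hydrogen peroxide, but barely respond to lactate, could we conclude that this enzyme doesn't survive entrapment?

**Reply**

Your controls would show that the coating and the detector work, but neither measures how much catalyst entered the coating. When a film gathers its catalyst as it grows, it can become a fine barrier while nearly empty. From outside, that looks just like a film full of dead catalyst.

So with a single dilute recipe, you might abandon a usable lactate oxidase that was hardly incorporated.

With glucose oxidase, reducing monomer from 300 to 10 mM can remove about 98% of the sensitivity without harming ascorbate rejection. A generous enzyme-to-monomer ratio doesn't secure loading, whereas at 300 mM, fivefold less enzyme can do equally well. The mechanism is unsettled and other labs' results vary even for that enzyme, so for yours this is only a suspicion.

Hold the enzyme at 2 mg/mL, and coat several wires each at 5, 50 and 300 mM monomer. Divide each wire's lactate slope by its peroxide slope. If that ratio climbs to a useful level with more monomer, the enzyme survives entrapment and the recipe was at fault. If it stays low throughout, inactivation remains possible, but still unproven.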